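Thirty minutes with the channel activator Yoda1 dehydrates red cells in saline. In culture medium the effect takes around six hours to detect, probably owing to lower calcium. The general danger is that a schedule fitted to a quick response makes a delayed one look nonexistent.

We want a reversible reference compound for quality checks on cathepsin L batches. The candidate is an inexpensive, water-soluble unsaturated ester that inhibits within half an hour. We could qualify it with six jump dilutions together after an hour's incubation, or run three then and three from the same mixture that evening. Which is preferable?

The first option stakes everything on an early observation, and replication cannot reveal what has yet to happen.

| Role | Red cells | Enzyme |
|---|---|---|
| Sets the schedule | Response in saline | Onset of inhibition |
| Arrives late | Dehydration in medium | Irreversibility |
| False verdict | Inactive drug | Reversible reference |

Choose the second. Mild Michael acceptors can block activity long before the block becomes permanent, probably because covalent bonding is slow, so progress curves cannot set the wait. Dilute 100-fold at about 1 and 12 hours, each time beside a vehicle control of matching age. Adopt the ester only if its recovery is substantial and similar at both.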